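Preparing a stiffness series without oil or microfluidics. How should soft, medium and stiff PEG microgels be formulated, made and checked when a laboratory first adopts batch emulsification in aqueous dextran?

Space the batches by PEG concentration in the whole mixture. Vortexing seems to partly homogenize the phases, so with immediate curing, polymer content follows overall PEG rather than the equilibrium droplet composition.

Start with 2.2, 3.5 and 5.3 wt% overall four-arm 20 kDa PEG-norbornene in PBS, each with fresh DTT at 0.8 thiols per norbornene and 0.1% LAP.

- Vortex with dextran (40 kDa, about 30 wt% overall) for 30 seconds or until well mixed. Confirm droplets form in a pilot, adding more concentrated dextran if needed.
- Cure immediately at 365 nm and 10 to 20 mW/cm² for two to three minutes. Long waits merge droplets and raise polymer content.
- Dilute tenfold in PBS, spin at 4,000 g and wash three times.
- Size at least 200 swollen particles per batch, adjusting vortexing to match the groups.

Stiffness scatters widely and tends to fall as the volume ratio of dextran phase to PEG phase rises, so confirm the ranking on three independent batches by AFM or nanoindentation. If the groups overlap, fix the PEG content and vary the thiol ratio from 0.5 to 0.9.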